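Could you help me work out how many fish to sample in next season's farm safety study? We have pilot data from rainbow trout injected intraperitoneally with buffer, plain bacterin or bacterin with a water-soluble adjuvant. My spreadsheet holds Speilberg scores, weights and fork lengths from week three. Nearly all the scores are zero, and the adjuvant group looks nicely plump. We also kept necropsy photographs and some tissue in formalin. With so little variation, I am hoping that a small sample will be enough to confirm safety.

What stands out is that both vaccines are oil-free and your only lesion measure is an adhesion scale. Speilberg scoring admits pigment only at grades 5–6, but trout can have pigment without any adhesions, even after plain bacterin. A sample size built on those zeros would ignore reactions you may well have. Settle the endpoints first.

1. Have someone grade coded photographs for pigmentation and adhesions independently, as 0 (none), 1 (single), 2 (moderate) or 3 (extensive). Pigment usually lies in the fat under the injection site. If that fat is hidden, mark the fish unassessable.

2. Question the plumpness. Calculate K = 100 × weight (g) / fork length (cm)³ and check high values against the pictures. Abdominal fluid can imitate good condition.

3. Section the stored tissue, ideally injection site with fat, anterior kidney, spleen, liver and heart. Use hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue to show fibrin in red. Fibrin within vessels suggests thrombosis, but a vaccine cause is unproven, so compare its location and frequency with the controls.

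4. Size the farm study on the smallest increase in pigment or fluid frequency that would change your decision, allowing for clustering by pen. Existing evidence gives only rough frequencies, so try a range around your rescored values.

5. Budget for uninjected, buffer, antigen-only, candidate and oil-adjuvanted groups, each sampled early and late, such as weeks three and ten at 15 °C. Swelling may subside while oil-associated pigment builds.

6. At each necropsy, record distension first, open the belly away from the injection site, and note fluid and residue separately. Take all three scores and fix tissues even from normal-looking fish. Use Kruskal–Wallis and Dunn's tests within dates, with affected/examined counts for every finding.

For now, your pilot shows only that adhesions were absent or minimal in nearly all fish at week three.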